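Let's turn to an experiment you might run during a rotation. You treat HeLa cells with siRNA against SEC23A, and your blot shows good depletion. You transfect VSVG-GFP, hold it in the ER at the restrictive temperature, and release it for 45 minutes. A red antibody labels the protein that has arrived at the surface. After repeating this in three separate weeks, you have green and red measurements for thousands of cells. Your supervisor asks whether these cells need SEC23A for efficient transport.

Think about what remains in those cells. They still have SEC23B, which can probably cope with a modest amount of cargo. The shortage shows when the load is heavy. Expect something like a tenth less transport in dim and middling cells, and nearly a third less in bright ones. Throw out the bright cells as artifacts and you throw out your clearest signal. Average everything, even after matching expression, and the modest majority dilutes it.

So first, keep every healthy green cell, however bright, even if it has no red signal. Use exposures that don't saturate the camera. If red levels off as green rises, don't cut there, because export may be reaching capacity. Titrate the antibody to exclude a staining limit.

Second, subtract background from both channels and divide red by green. That is each cell's transport.

Third, sort by green intensity. There's no established cutoff, so start by calling the top fifth of controls high, and split the rest into low and medium. Fix those boundaries before comparing, and use them for both conditions that week. Aim for at least 50 to 100 cells per class, condition and week.

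Fourth, for each class and week, divide the knockdown median by the control median. Call that R. Percentage inhibition is 100 × (1 − R).

Fifth, report all three classes, having chosen high as your main comparison in advance. Test log R against zero across weeks, and test load dependence with each week's log R(high) − log R(low).

Then plot transport against expression. Do the curves spread apart? Does the answer survive another cutoff? Is expression similar between conditions within each class? If bright cells are scarce, image more. Depleting both paralogs gives you a positive control that should inhibit even at ordinary loads.

Finally, remember that my percentages have thin support, compensation is an inference, and a defect under heavy load doesn't prove one for endogenous cargo.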